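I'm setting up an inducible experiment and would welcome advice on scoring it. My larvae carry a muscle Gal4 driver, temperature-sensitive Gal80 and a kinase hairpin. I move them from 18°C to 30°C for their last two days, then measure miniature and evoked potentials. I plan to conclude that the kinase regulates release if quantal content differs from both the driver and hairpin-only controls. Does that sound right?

That rule could discard a real effect. A warm muscle driver can itself reduce quantal size by about a third and boost release by half, so blocking compensation may simply return release to the hairpin-only level. Test against identically shifted larvae carrying the driver, Gal80 and a neutral hairpin. Compare those with shifted wild type too, since the offset after brief warming is uncertain. Because heat can also stop compensation when receptors are impaired, repeat any defect at 25°C without Gal80, and verify that the kinase is still depleted.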